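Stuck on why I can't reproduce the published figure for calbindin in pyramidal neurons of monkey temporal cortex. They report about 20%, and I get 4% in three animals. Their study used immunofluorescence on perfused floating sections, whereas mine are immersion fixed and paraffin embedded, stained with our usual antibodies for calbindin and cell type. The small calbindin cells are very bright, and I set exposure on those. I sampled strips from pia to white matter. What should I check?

Check the exposure first. The small bright cells are interneurons, which contain far more calbindin than pyramidal neurons, so exposing for them can leave the pyramidal signal indistinguishable from background. Reimage layers 2 and 3 on your existing slides at roughly three to ten times the exposure, letting the interneurons saturate. Set the threshold against a no-primary control imaged identically, and check an unused channel for lipofuscin, which can pass for weak labeling in monkey neurons.

Next, make sure you are calculating the same percentage. Calbindin-positive pyramidal cells lie mainly in layers 2 and 3, so strips running to the white matter will dilute a figure based on those layers. Split your counts by layer, and match the temporal area, since these cells become more common toward anterior association cortex. Check the denominator too: SMI-32 labels only a subset of pyramidal cells and misses many small superficial ones, while NeuN includes interneurons.

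If a gap remains, suspect the processing. Immersion fixation and paraffin embedding can push weak staining below detection while strong cells still look fine. On adjacent sections, compare citrate at pH 6 with Tris-EDTA at pH 9, each for about 20 minutes at 95 °C. Incubate overnight at 4 °C with your usual primary concentration and with two to four times that amount, including the paper's antibody if yours differs. Tyramide amplification or polymer detection with DAB can bring out what is still faint. In thin paraffin sections, count only cells with a visible nucleus so that fragments do not get scored as negatives.

The fallback is to borrow a few perfused floating sections and stain them with your antibodies. If these give something near 20%, the preparation is the likely explanation. Your paraffin series can still support comparisons between identically processed animals, although it will underestimate the absolute proportion.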